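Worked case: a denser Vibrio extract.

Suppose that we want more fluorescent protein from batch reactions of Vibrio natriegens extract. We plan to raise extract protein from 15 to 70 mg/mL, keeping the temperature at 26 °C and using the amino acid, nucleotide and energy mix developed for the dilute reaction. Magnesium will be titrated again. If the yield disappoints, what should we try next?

Begin by asking under what conditions the recipe was chosen. Its ingredients were balanced against a small quantity of cellular material, and there would now be nearly five times as much. Such a balance need not survive concentration, and an addition that once did harm may become useful.

In E. coli extract this is true of the nucleoside triphosphates (NTPs). High levels inhibit ordinary reactions, yet concentrated reactions perform poorly without them. The mechanism is unresolved, so for Vibrio this is only a suspicion. If it holds, however, a poor yield would lead us to abandon a usable extract.

The next experiment should test whether the NTP optimum rises with extract concentration, as it does in E. coli, where two to three times the usual amount recovers much of the loss. Prepare the mix without NTPs and add back one, two and three times the normal dose at both 15 and 70 mg/mL. Continue toward sixfold if yield is still climbing. Because nucleotides bind magnesium, retune it around the best dose. If the suspicion is right, extra NTPs should improve the dense reaction, and its peak should lie above that of the dilute one on separate days.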